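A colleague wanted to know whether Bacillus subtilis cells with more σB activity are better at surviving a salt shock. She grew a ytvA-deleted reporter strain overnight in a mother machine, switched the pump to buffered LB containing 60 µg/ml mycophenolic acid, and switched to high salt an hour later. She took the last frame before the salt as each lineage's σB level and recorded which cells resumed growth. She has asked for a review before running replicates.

The salt came several hours too early, so her scores probably reflect mostly baseline differences. An hour of priming sounds generous if one is used to 40 µM CCCP, which gives half-maximal fluorescence in about 20 minutes and then fades. Mycophenolic acid at her dose needs about 190 minutes to get halfway and then stays high, probably because it acts indirectly through guanine nucleotide depletion.

Before replicating, she should time the tubing delay with dye and film the drug alone every 10 minutes for at least 10 hours. The salt belongs where (mean signal − baseline)/(maximum − baseline) stays above about 0.9. Failing a pilot, she can allow 6–8 hours after drug arrival, although that is an extrapolation. Each pump switch must precede the intended arrival by the delay.

She should then average each lineage's last five frames before the salt, subtract its baseline, and confirm that the mean trace is flat there. DMSO and ΔrsbP controls and elongation records are also needed, because prolonged nucleotide depletion might alter survival independently of σB.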